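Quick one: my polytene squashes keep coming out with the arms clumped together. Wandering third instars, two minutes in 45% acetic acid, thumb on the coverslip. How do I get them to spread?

Most likely you're pressing before the arms have spread. Tapping opens them out, and your thumb only flattens them.

Remove the fat body and put one pair of glands in about 15 µl of 45% acetic acid under a siliconised 22 mm coverslip. Tap with a pencil eraser, spiralling outwards and letting the coverslip shift slightly. Check under phase contrast and repeat until the arms open, then press hard through filter paper with no sideways movement, which would shear them.

If nuclei stay as tight balls, use fresh acid and extend to four or five minutes. If the preparation dries while you tap, use lactic acid, water and acetic acid at 1:2:3, provided you aren't immunostaining. Thin chromosomes call for better larvae, grown uncrowded at 18°C with extra yeast.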